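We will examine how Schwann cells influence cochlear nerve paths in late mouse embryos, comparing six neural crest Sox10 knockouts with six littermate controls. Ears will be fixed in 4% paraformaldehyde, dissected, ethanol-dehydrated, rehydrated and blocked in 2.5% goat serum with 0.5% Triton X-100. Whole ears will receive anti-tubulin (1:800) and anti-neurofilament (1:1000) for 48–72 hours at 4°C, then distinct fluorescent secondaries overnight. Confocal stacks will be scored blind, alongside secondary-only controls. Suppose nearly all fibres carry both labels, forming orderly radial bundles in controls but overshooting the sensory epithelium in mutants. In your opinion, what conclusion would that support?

The result would support the conclusion that Sox10 function in the neural crest lineage is needed for cochlear fibres to form orderly projections and stop at their target. The most natural interpretation is that Schwann cells help organize and confine the fibres, while axons can still extend without normal glial support.

Sox10 is essential for peripheral glial development, whereas spiral ganglion neurons arise from the otic placode. A deletion in the crest therefore points to an effect of neighbouring cells on those neurons. Littermate controls match developmental age and background, blind scoring limits observer bias, and secondary-only controls address nonspecific secondary staining. Six embryos per group is reasonable for a conspicuous, consistent anatomical change, with the embryo counted as the unit of replication.

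With whole ears, I would ask whether the two antibodies penetrate equally. If one lagged behind, deeper fibres would appear to carry only one marker and could be mistaken for a separate population. Here nearly all fibres carry both, so that has not happened to any meaningful extent in the scored tissue, as one would expect after dehydration, detergent and two to three days of incubation. The finding also concerns where the fibres run. Poor penetration can hide a fibre, but it cannot put one beyond the epithelium, and a superficial overshooting fibre should be just as easy to stain in a control. Penetration does not alter the interpretation.

I would report that crest-specific Sox10 loss causes cochlear fibres to overshoot the sensory epithelium, consistent with a role for Schwann cells in restricting their paths. The anatomy leaves open whether the glia act through direct contact, secreted signals or positioning of the neuronal cell bodies.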